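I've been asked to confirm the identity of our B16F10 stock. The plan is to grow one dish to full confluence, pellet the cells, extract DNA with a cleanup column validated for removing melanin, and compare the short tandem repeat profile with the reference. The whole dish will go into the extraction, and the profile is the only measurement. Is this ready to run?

The obvious worry is that melanin inhibits PCR, but the column takes care of that.

What makes me pause is the spell of crowding before the test. Cells retain the effects of how they were kept, and that matters whenever a result depends on how they then perform. B16F10 grown to 80–100% confluence turns dendritic, pellets black and forms poorer tumors despite good viability, probably through differentiation. For injection, I would stay below 80% at every passage, want a gray-to-white pellet and replace a black culture.

My dish may well darken in just that way. But I'm asking about the lengths of DNA repeats, which stay the same when a cell changes shape or makes pigment, and none of these cells will be asked to grow again. I'll harvest the full dish, extract the DNA whatever the pellet's color, and run the profile as planned.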